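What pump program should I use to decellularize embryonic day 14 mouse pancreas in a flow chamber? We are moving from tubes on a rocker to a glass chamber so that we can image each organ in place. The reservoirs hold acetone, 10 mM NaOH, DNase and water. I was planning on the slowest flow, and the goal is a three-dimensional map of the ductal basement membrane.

Your program needs a crosslinking step at the very start. Embryonic matrix can cave in when it loses its supporting cells, and slow pumping cannot replace that support.

Bathe the freshly dissected organ in the carbodiimide EDC (5 mM, freshly prepared in 0.1 M MES, pH 4.7) for 5 minutes at room temperature. Flush promptly and thoroughly with water, then start the acetone. This brief treatment stabilizes basement membranes while leaving cells extractable. Validate it in your chamber by checking laminin continuity and cell removal against native organs and runs without EDC.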